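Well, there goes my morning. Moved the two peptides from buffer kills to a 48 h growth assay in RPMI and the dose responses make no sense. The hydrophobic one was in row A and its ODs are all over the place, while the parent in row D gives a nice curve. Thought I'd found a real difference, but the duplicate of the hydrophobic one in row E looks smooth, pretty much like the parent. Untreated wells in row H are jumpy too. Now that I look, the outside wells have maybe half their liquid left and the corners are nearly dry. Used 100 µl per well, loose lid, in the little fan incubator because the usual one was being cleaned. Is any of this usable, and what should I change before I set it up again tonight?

That's evaporation, most likely from the fan and loose lid. Rows A and H are both edges, and losing half the volume concentrates the peptide and medium and distorts the ODs. Row E is your better guide, so there's no evidence yet that the peptides differ.

Discard rows A and H and columns 1 and 12. Keep the inner wells of D and E as a rough guide to the dose range if their volumes look normal, but don't report MICs from them, since your untreated controls are compromised.

For tonight:

- Use only the inner 60 wells, and fill the perimeter with 200 µl of sterile water.
- Go up to 200 µl per assay well, keeping the final peptide and cell concentrations the same.
- Put the lidded plate in a closed box with wet paper towels, ideally in your usual incubator. If you're stuck with the fan, keep the box out of the draught and add a breathable seal.
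- Put duplicates in separate inner rows, with untreated and medium-only wells inside too.
- Read at both 24 and 48 h, clearing any condensation from the lid first.

Weigh the plate at the start and end, as losing more than about 5% of the liquid means it needs more humidity. If the hydrophobic peptide is still erratic in full wells, check for precipitation in cell-free RPMI.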